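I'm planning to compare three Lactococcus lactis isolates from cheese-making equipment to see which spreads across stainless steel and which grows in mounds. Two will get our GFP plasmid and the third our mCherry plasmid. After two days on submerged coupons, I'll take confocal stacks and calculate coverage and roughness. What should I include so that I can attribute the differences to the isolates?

Include coupons carrying each isolate without any plasmid. In Streptococcus mutans grown statically with sucrose, one isolate can make a continuous lawn with a GFP construct and aggregates with an mCherry construct. The responsible part of the labeling process has not been pinned down, and whether the effect extends to Lactococcus is unsettled. Check for it here, or you could credit a dairy isolate with mounds that came from labeling.

Set up three independent cultures of every parent and its fluorescent derivative, on your steel and in your medium, without antibiotic. If the main run will use selection, add derivative coupons with it. Verify that the derivatives remain fluorescent, as losing the plasmid could make them look deceptively normal. Steel blocks transmitted light, so apply the same stain to all coupons, choosing one distinguishable from both reporters. Image at least five positions on each.

Accept derivatives that agree with their parents within replicate scatter. For any consistent mismatch, test the opposite color first, then a new transformant or vector. Calculate your final coverage and roughness from the accepted strains.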